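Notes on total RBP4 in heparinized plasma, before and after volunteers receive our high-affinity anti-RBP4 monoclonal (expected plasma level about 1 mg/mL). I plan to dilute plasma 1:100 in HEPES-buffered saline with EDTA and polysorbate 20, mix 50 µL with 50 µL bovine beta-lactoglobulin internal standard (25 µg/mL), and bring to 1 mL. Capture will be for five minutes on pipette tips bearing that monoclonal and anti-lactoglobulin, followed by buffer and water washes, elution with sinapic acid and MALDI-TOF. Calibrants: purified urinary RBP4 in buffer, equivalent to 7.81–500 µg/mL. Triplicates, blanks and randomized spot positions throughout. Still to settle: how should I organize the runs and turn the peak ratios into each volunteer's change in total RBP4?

The assay requires plasma RBP4 to reach the tip as readily as calibrant RBP4 does. Heparin, HEPES and EDTA should do little to antibody binding. Polysorbate limits adsorption without breaking immune complexes, and the washes remove most detergent and salt before ionization. Ordinary plasma interference is also weakened by the overall 2,000-fold dilution, so it should cause modest bias at most, largely shared by paired samples.

The dosed antibody, however, is present only in the later samples and binds the same epitope as the tip. At 1 mg/mL it supplies roughly 13 µM binding sites against roughly 2 µM baseline RBP4. After dilution, about 7 nM sites remain, enough to keep most RBP4 bound at subnanomolar affinity. With an illustrative off-rate of 0.0001 per second, only about 3% of complexes would dissociate in five minutes. Acidic sinapic acid solution would release them, but arrives after they have been washed away. Lactoglobulin is captured normally and cannot correct this loss.

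Urinary RBP4 also contains C-terminally shortened forms, so comparing only full-length peaks could bias calibration. Summing the forms addresses this smaller problem.

As planned, the ratios will show a large apparent fall after dosing, even if total RBP4 rises because the antibody slows its clearance. No run order or calculation can recover the total. Capture needs a noncompeting antibody shown to recover drug-bound RBP4, or should be replaced by denaturation, digestion and LC-MS with labelled peptide standards. Recovery should first be confirmed in baseline plasma preincubated with and without 1 mg/mL drug, across the expected RBP4 range. Each volunteer's paired samples can then run together with calibrants and drug-containing controls. Analyte-to-standard ratios are converted through that run's curve, allowing for dilution only if the calibrant values do not already include it, and change is reported as post-dose minus baseline or as a percentage of baseline.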